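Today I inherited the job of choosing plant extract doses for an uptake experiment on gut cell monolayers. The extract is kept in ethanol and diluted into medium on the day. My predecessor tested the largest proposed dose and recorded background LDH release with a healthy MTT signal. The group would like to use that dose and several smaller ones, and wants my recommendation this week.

Such readings can come from a harmless extract, or possibly from damaging constituents precipitating at high concentration. A quarter or an eighth of that dose might still cause leakage. The evidence is slim, so I will look for myself.

I will test every proposed dose in a twofold series reaching eightfold below the smallest, matching ethanol and using our planned exposure times. LDH release is 100 × (treated − vehicle) / (full lysis − vehicle). Regardless of MTT, I will recommend only doses below the first exceeding 10%. I will also spin cell-free mixtures, watching for absorbance losses that grow with dose.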